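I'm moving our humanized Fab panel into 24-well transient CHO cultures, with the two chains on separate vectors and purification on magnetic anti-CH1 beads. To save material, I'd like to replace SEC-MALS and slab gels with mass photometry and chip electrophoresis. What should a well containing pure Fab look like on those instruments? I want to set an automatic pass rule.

Fab and a homodimer of its Fd heavy-chain fragment both weigh about 50 kDa and reduce to roughly 25 kDa chains. Expect those readings from pure and mixed wells alike. Transient CHO cultures secrete such disulfide-linked dimers with certain humanized sequences, even alongside light chain, and your beads capture them too. Calculate each clone's Fd–light and Fd–Fd masses, then submit its eluate for non-reduced intact LC-MS. Set your rule to pass a well only when the first mass is present and the second is undetectable.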